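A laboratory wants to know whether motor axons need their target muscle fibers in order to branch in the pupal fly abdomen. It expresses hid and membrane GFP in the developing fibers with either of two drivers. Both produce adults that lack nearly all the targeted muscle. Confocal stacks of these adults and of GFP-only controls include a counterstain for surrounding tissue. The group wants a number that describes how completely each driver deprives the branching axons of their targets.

The stacks come from adults, but the axons branch in pupae. A fiber disappears only at driver onset plus the time needed for Hid accumulation, death and clearance. Let f(t) be the fraction of membrane remaining at age t. Two drivers can both approach zero by adulthood while differing widely during branching.

After background subtraction, GFP intensity is approximately k × e(t) × f(t), where k is imaging efficiency and e(t) is the normal signal at that age. A counterstain unaffected by ablation gives k × c(t). At matched positions and depths, their ratio R cancels k. Controls have f = 1, so controls of the same age cancel e(t)/c(t), giving loss(t) = 1 − mean R(ablated, t) / mean R(control, t).

Measure this at the start, middle and end of branching, and choose the driver with the greatest loss there that preserves surrounding tissue. In pupal neurons, f can still be about one half two days after onset. That loose estimate may not hold for muscle, which needs its own time course.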